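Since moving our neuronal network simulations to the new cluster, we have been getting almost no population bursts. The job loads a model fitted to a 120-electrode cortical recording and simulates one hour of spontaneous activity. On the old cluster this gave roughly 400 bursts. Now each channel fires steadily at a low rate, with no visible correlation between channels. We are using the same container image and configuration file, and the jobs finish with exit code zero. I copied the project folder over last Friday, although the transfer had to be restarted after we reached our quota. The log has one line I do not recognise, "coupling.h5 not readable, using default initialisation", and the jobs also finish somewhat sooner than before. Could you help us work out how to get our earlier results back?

Your simulation is almost certainly running without its fitted connections. The log says it could not read coupling.h5 and used defaults, which probably means zero or weak coupling. That would explain the independent firing, missing bursts and shorter runtime.

Most likely, the file was truncated when you hit the quota and skipped when the transfer restarted. Run sha256sum on the old and new copies. If they differ or the new one is missing, check that you have free quota and copy it again. Using rsync -avc on the whole project will also repair other damaged files, but add -n first to preview what would be overwritten. If the original is gone, restore a backup or export the couplings from the saved fit before resorting to refitting.

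If the checksums match, try opening the file with h5ls or h5py inside the container on a compute node. A missing file points to a bind mount or a symlink to the old cluster, while a permission error means fixing ownership or read access. For a locking error, set HDF5_USE_FILE_LOCKING=FALSE inside the container.

Then simulate five minutes, which should give roughly 30 to 35 bursts and no warning. Rerun everything produced since the move, and make a failed load a fatal error so this cannot pass as a successful job again.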